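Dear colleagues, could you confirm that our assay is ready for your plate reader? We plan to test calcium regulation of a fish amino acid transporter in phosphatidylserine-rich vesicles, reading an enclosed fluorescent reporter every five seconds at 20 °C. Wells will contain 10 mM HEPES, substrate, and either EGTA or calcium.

Not quite yet, we think, once we consider what your control leaves out: the entire additive, whose incidental physical effects will be assigned to your proposed mechanism. Similarly, vortices attributed to a surfactant can come simply from the acid and base feeds used to switch it.

Calcium incidentally counters lipid charge. In low salt, chelating it can abolish transport by citrin, another carrier, apparently by destabilising anionic vesicles. We suspect that yours could likewise show false activation.

Please prepare the vesicles with magnesium and keep about 1.5 mM free in both sets of wells. Add a construct lacking the proposed calcium sensor. Sensor-mediated regulation should survive the magnesium and be absent from that construct.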